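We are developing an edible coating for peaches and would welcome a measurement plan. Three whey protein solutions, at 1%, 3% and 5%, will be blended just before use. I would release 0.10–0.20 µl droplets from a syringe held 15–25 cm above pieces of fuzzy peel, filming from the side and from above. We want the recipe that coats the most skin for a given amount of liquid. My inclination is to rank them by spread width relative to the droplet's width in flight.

Blended whey foams, so look for air in the droplets before ranking anything. When glyphosate is pipetted onto hairy Ageratum conyzoides leaves, more organosilicone gives a larger wet patch but a smaller value of your ratio. Bubbles widening the airborne droplet are thought to be responsible. That result may not carry over to peaches, but if it does, you could reject your best coating.

1. Film roughly 20 droplets each of the 1% and 5% recipes at 0.20 µl and 25 cm. Inspect them for bubbles and compare their widths with 0.726 mm, calculated as (6V/π)^(1/3) from liquid volume V.
2. Where widths disagree without bubbles, verify the camera scale and weigh a counted batch.
3. Where bubbles occur, try another way of loading the syringe or reject those droplets, then reweigh. They can burst on landing and exaggerate the footprint. If your production spray is also aerated, retain them and express area per microlitre.
4. Measure settled footprints from above, holding liquid volume, height and waiting time constant, and take forward the recipe that coats the largest area.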